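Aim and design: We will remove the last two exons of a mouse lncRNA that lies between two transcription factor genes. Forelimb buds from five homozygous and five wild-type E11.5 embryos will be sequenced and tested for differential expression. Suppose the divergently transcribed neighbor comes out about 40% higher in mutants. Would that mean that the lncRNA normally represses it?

Interpretation: That result would leave repression unproven. A two-exon deletion of mouse Hotair lengthens a normally short RNA until it reaches the divergent gene Hoxc11. A count table would conceal any comparable extension from our allele, so we will examine the interval first.

Analysis: Embryos will be matched for somite number, dissection and linked genetic background. Libraries will be stranded and rRNA-depleted, since polyA selection can miss extensions.

1. We will plot uniquely mapped forelimb coverage by strand and genotype through both flanking genes.
2. We will mark wild-type RNAs, however faint, that begin outside the deletion and end within it.
3. We will compare counts in windows that both alleles retain, particularly between the breakpoints and neighbors.
4. We will test apparent extensions for continuity by de novo assembly and strand-specific RT-PCR.

Decision rule: If a sensitive search finds no extension, we will consider readthrough unlikely. If one reaches the neighbor, it becomes a candidate cause. We will then report the rise as an allele effect, leave normal function open, and insert a terminator to see whether extension and rise both disappear.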